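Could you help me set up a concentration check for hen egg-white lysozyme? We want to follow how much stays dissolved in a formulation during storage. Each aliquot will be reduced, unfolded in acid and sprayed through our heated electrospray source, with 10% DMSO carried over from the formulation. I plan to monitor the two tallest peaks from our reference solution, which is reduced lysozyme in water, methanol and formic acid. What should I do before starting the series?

Make a second reference with 10% DMSO, prepared and left standing just like your aliquots, and pick your peaks from that. Peaks chosen in another solvent may no longer be the tallest.

The concern comes from acid-unfolded horse myoglobin and cytochrome c, with DMSO added just before heated spraying. Their charge slips downward beyond about 3% DMSO, by one to three near 15%. Lysozyme that has been sitting in DMSO needs its own test, particularly as reports from different labs disagree.

Spray your plain reference, the DMSO reference and, once the line is flushed, the plain one again. Match the protein, acid and source settings. Scan broadly, allowing most spare range above the usual peaks in m/z. Work out Σ(zI)/ΣI from each charge z and its intensity I.

Keep your present pair only if the DMSO value moves by no more than the plain runs differ. Otherwise take the adjacent pair that is strongest in DMSO. Then build your calibration in 10% DMSO and use that pair throughout the storage series.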